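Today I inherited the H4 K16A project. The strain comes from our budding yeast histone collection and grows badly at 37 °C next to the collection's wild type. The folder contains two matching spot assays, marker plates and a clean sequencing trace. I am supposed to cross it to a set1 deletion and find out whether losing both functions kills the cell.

Nothing in this folder excludes a diploidized stock. It would still mate, and the resulting triploid's dead spores could fool me into calling synthetic lethality. I'll run flow cytometry against known haploids and diploids before crossing.

Even the heat sensitivity might disappear or worsen in a new strain. I'll integrate K16A into a fresh haploid, build its wild-type partner identically, check ploidy, and test several independent isolates at both temperatures. I'll blame K16A only if the defect recurs and segregates with it.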